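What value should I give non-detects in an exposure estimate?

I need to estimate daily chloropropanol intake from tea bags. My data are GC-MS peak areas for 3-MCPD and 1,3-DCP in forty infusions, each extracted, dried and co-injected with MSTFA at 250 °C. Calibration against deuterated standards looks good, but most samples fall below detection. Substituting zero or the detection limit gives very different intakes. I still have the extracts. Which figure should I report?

Your 250 °C inlet is far above MSTFA's boiling point of roughly 130 °C. The reagent probably leaves before reacting fully, inflating detection limits while deuterated ratios look normal. Report both bounds, but first try narrowing them by reinjecting near 100 °C. Even there, expect under half the fully derivatized signal. Ramping from 60 to 250 °C at 2 °C/s, with 120 seconds splitless, may give half or better. Other labs report mixed results, so compare a standard's absolute areas across temperatures, then recalibrate, redetermine your limits and rerun the extracts.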